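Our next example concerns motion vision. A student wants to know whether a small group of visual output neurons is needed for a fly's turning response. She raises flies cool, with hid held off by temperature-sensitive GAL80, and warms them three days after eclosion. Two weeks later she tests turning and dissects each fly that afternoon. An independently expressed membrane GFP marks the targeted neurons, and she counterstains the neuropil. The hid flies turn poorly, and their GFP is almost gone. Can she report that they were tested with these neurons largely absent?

A hasty report would get the date of removal wrong if it said that the neurons disappeared on the day of warming. Hid has to build up, the cells have to die, and their remains have to be cleared. In the pupal brain, something like half the membrane signal may still be there two days after onset, although the evidence is limited and other settings may be faster. That delay causes trouble when the process you care about, such as dendrite growth, ends long before you check the ablation. You must then compare drivers by their loss during the process.

Now look at her schedule. The circuit developed before hid was induced, and she dissected on the day she measured behavior. Her images already describe the period she cares about, so the usual endpoint check is right.

She should proceed in five steps. First, she compares the hid flies with controls of the same age that lack hid and received the same warming, since age and temperature both affect behavior. Second, she images the same anatomical region and depth in every brain with the same settings. Third, she divides mean GFP by mean neuropil counterstain to obtain R for each brain. Fourth, she calculates loss as 1 − mean R(ablated) / mean R(control) and checks that the surrounding neuropil looks intact. If she wants to know whether any faint signal comes from surviving cells, she counts somata. Fifth, she compares turning between the groups and confirms that the ablated flies can still walk normally.

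She has no need for pupal dissections or a second driver with an earlier onset. Whether clearance took two days or six, it was essentially finished by the test. She can report that the flies turned poorly with these neurons largely absent.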